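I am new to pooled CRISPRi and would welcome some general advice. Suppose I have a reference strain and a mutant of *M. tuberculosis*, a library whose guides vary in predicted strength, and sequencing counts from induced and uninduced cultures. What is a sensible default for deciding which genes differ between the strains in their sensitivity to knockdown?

Compare the curves at their weak end as well as over their whole length. The customary measure is the area between them, but some genes that are very sensitive in the reference and more so in the mutant show no trend with guide strength, and they can escape it.

At matched generations, model log2 fold change against strength s, scaled from 0 to 1, keeping genes that are depleted throughout. A Bayesian logistic curve works: f(s) = B/(1 + exp(−H(s − M))), for plateau B, steepness H and midpoint M. Let M go negative and let the data determine f(0), as very weak guides can still repress.

Make one hit list from area and another from f_mutant(0) − f_reference(0), each using a 95% posterior interval that excludes zero. Hits unique to the second may be fitting artefacts. Trust them more when several raw weak guides consistently separate the strains further than equally depleted guides from uncalled genes.

Present everything on either list as a candidate, and say which list it came from.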